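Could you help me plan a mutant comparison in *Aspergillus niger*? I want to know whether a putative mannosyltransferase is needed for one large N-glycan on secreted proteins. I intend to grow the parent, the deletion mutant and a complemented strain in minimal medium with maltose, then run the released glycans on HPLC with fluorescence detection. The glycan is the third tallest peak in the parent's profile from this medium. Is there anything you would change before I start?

Go ahead in your minimal medium. The choice of medium becomes a problem when the parent doesn't make the glycan in it, leaving the mutant with nothing to lose. That happens with Och1 in *Aspergillus fumigatus* AfS35, where the glycans that need the enzyme appear in Sabouraud broth but not in minimal medium. Your target is already a prominent peak under the conditions you intend to use, so its loss would be visible.

1. Prepare one batch of your usual maltose medium. Keep the temperature, shaking and harvest time that give you the peak.
2. Start independent replicate cultures of all three strains from matched inocula. Incubate a flask of uninoculated medium beside them.
3. Filter off the mycelium, recover the secreted protein and measure its concentration. Take the same amount from each culture, so that poor secretion cannot pass for a missing glycan. Process a comparable volume of the uninoculated medium as your blank.
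4. Release and label the N-glycans in one batch, then run all the samples with the same HPLC settings.
5. Locate the target in the parent's trace and inspect that position in the others. Assign it as dependent on your enzyme if it is missing from both mutant and blank and returns in the complemented strain.

If the mutant retains the peak, the gene is not essential for making that glycan under these conditions. If the peak disappears but does not return with complementation, check the strains before attributing the loss to the deletion.

A rich-medium series would add work and background without being needed to answer your question. Set up the three strains and the blank in the medium you have chosen.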